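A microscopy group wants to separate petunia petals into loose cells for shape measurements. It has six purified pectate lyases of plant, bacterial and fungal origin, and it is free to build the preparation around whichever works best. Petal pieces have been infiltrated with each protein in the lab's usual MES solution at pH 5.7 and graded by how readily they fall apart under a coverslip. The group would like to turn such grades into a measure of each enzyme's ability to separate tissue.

Find each enzyme's best pH, and repeat the petal test there with a separate buffer control for each. The reason follows from what produces a grade.

Before the response saturates, a rough model is G = B + c × M × f(pH). Here B is loosening caused by buffer, c is enzyme concentration, M is macerating power at the optimum, and f is the fraction of peak activity available. The group wants M, but at pH 5.7 each M is multiplied by a different, unknown f, possibly close to zero.

To learn f, follow polygalacturonate cleavage at 235 nm with 0.1 mM calcium chloride, using overlapping 50 mM acetate, MES, Tris and glycine buffers spanning pH 3.8 to 10. To bring f near one, dialyze each protein into its peak buffer, or the closest it tolerates. Fix c at 0.4 mg/mL, with equal calcium. Estimate B from petals given only that protein's final dialysate. Now G − B tracks M, and should be quoted with its pH.

Direct support in tissue is limited, so run the MES treatments alongside to see how much the order changes.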